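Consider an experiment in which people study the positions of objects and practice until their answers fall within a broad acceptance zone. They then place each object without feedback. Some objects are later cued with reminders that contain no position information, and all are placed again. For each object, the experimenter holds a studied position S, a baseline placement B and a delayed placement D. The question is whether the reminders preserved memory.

Score drift, |D − B|, alongside error, |D − S|. Loose training leaves a remembered offset b, so B ≈ S + b, which is presumably what reminders reactivate. Forgetting adds a displacement f, giving D ≈ S + b + f. Drift thus approximates |f|. Baseline-subtracted error gives |b + f| − |b|, which is nearly zero for small sideways movements, and covariate adjustment cannot recover direction either. Lower drift for cued objects indicates stabilization. This assumes that offsets persist, so first verify, pooling conditions, that drift averages below error for most people.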